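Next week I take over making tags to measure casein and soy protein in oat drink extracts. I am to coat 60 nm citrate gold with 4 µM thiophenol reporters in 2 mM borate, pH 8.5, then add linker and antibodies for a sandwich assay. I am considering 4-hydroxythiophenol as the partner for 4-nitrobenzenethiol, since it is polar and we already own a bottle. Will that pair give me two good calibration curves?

Every point on a curve arises when suspended tags reach captured protein, bind and contribute their reporter's spectrum. I therefore need the particles to survive coating before band positions matter at all.

With hydroxy they will not. It precipitates this colloid fast and completely, so its polarity was a false comfort. Amino does the same, and methoxy also causes heavy aggregation. What these para groups share is electron donation, which I can read from the Hammett constant σp. Hydroxy sits at −0.37, whereas newly coated gold stays dispersed from about −0.2 upward.

That makes my shortlist nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). Within it, nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are easy to separate.

Oat extract is a further question, so I will process cyano, nitro and acetonitrile-only aliquots identically under assay conditions, adjusting until the latter two remain dispersed. Cyano must stay red and match them at 539 nm, and I will look again after conjugation. The hydroxy bottle stays on the shelf, and I am ordering the cyano compound today.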